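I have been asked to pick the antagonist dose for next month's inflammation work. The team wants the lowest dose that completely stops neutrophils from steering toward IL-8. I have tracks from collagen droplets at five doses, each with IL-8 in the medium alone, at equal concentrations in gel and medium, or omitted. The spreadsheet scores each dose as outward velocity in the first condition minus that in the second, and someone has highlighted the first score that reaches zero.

That zero could make me choose too low a dose. Cells can drift outward despite equal added IL-8, possibly because collagen adsorbs some and leaves a weak gradient. Subtracting that drift could erase the faint steering that survives partial inhibition. Evidence for the drift is limited, so I will check ours and report it separately.

I will rescore each dose as medium-only outward velocity minus IL-8-free outward velocity, with confidence intervals across donors, keeping the equal-concentration droplets for speed. Before choosing, I will request gel-only IL-8 droplets. Inward movement there would mean steering persists.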